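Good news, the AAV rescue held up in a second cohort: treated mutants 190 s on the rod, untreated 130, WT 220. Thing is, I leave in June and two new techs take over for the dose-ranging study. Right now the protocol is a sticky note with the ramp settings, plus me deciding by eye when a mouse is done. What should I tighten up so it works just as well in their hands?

Tighten the endpoint first, because your eye is the part they can't inherit. I'd have them note the time of the first full passive rotation, leave the mouse on, count rotations and stop only at a fall or the time cap, recording which occurred. If part of your rescue is better holding on, stopping at the first rotation would hide it, while timing only falls could pass it off as coordination. Score any existing videos both ways to see which matches your calls and where the groups separate, then fix the primary measure before dosing. Specify how to handle jumps and false starts, such as one rerun for a fall within five seconds.

Then write a one-page protocol with your exact ramp, rod diameter and surface, training days, placement technique, cleaning, time of day and how trials are averaged. Keep whatever produced your two cohorts. Where you have no fixed habit, 30 to 60 minutes of room acclimation and three trials 15 minutes apart are typical. Record body weight too.

Have someone else randomize and code the doses, and include vehicle-treated mutants, wild types and your current dose as a benchmark. Each tech should test a balanced share of every group and keep the same mice throughout, so handler differences can't masquerade as a dose response.

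Before June, have both independently score about 20 videos, aiming to agree with you within a few seconds on both times. Then have each run spare mutants and wild types from the written protocol while you watch silently. They should see roughly your 90 s gap on the measure that matches your calls, and every question they ask belongs in the protocol. Film your own handling for them to keep.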